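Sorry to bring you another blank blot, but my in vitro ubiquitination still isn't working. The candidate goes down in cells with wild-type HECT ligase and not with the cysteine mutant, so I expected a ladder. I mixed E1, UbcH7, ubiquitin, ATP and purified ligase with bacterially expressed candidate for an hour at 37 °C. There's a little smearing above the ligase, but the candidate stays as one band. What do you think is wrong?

My best bet is that the bacterial candidate lacks something the ligase needs to recognise it, usually a phosphorylation or an adaptor. The smear suggests your enzymes are working, and UbcH7 suits most HECT ligases. The quickest test is to use candidate immunoprecipitated from mammalian cells, treated with 10 µM MG132 for four hours and lysed with phosphatase inhibitors. Treat half with lambda phosphatase, wash, and run both beside the bacterial protein. A ladder lost with phosphatase points to phosphorylation, while one that survives suggests a partner, another modification or better folding.

Next, the ligase may be only weakly active, since many full-length HECTs are autoinhibited. Confirm that the smear disappears without ATP and with the cysteine mutant, and include a known substrate. If that barely reacts, try UbcH5 and an activated ligase variant that keeps its substrate-binding region. The isolated HECT domain is a useful activity control but may not recruit your candidate.

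I'd use 100 nM E1, 1 µM E2, 0.5 µM ligase, 0.5 µM candidate and 50 µM ubiquitin in 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM magnesium chloride, 2 mM ATP and 0.5 mM DTT. Sample at 0, 15, 45 and 90 minutes at 30 °C, which is kinder to unstable ligases. A small modified fraction is easily missed, so also denature some reaction in 1% SDS, dilute tenfold, pull down the candidate and blot for ubiquitin. That removes the ligase's own smear.

Finally, the candidate may be an indirect target, since the cysteine mutant only shows that catalysis is required. Run RT-qPCR and a cycloheximide chase now if you haven't. Lower mRNA with an unchanged half-life would send me looking for an upstream regulator. If turnover is faster but the purified reaction stays blank, add cell extract to supply missing factors, and look for ligase-dependent ubiquitination in cells by denaturing His-ubiquitin pulldown.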